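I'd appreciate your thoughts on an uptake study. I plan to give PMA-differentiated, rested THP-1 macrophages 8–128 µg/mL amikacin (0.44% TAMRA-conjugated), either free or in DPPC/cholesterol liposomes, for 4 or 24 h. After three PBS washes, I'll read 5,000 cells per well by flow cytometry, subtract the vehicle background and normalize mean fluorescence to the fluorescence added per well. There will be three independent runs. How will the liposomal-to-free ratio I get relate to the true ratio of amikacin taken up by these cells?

A free amikacin molecule meets the macrophage as a very polar polycation, crosses membranes poorly and enters slowly by pinocytosis. Only tagged molecules are seen, so TAMRA would distort the ratio if it opened a faster route. The dye adds bulk and some hydrophobicity, but the conjugate retains its sugars and most of its charge, and should still enter mainly by endocytosis. Extra membrane binding could modestly raise the free signal, but erasing a severalfold advantage would require a severalfold effect. An encapsulated molecule goes wherever its liposome goes, regardless of the tag.

Inside the liposome, crowding could quench the dye, lowering the input reading and inflating the ratio after intracellular release. However, 0.44% of roughly 100–300 mM entrapped drug is only about 0.4–1.3 mM dye, below the range of strong self-quenching. Reading the input with and without detergent would check this.

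Over the following hours, both forms reach acidic compartments, where TAMRA remains fluorescent. Neither tagged nor untagged drug escapes quickly during washing or the wait for cytometry.

The measured ratio should therefore approximate the true ratio of amikacin uptake, reliably in direction and roughly in size, at both times. LC-MS/MS on one matched pair would tighten the figure if needed.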